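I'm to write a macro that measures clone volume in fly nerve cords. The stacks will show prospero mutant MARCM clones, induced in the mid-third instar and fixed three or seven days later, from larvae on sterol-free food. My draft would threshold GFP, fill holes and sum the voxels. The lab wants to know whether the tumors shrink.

A week after induction, many neuroblasts in these clones have no GFP, although they still stain for Miranda. My macro could draw a shrinking outline around a tumor that has merely stopped growing. Its output would be a minimum.

So I need a Miranda channel, and above all I must segment it without a GFP mask. I also need uninduced siblings of the same ages on the same food, since normal neuroblasts carry Miranda too. A shape filter won't separate them, as both kinds can bear extensions.

Miranda isn't proven to count more accurately, so I'll compare both counts at both times before automating. If they agree, GFP will do. If clusters peculiar to induced animals gain GFP-negative cells, I'll first try sparse induction and segment contiguous groups of extra Miranda-positive cells, excluding normal neuroblasts by their control positions. Clusters in the siblings would call for an independent membership marker.

Beside each volume, I'll output the cluster's neuroblast count and the fraction that is green. The macro will flag regression only when the Miranda count drops too.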